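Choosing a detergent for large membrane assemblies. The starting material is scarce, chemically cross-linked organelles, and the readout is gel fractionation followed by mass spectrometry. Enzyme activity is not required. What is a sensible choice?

I would start with 1% SDS and check it against mild detergents on a small portion. Digitonin is the usual choice in complexome profiling, but cross-linked membranes can resist it, and DDM may release mainly smaller complexes. Since you don't need activity, the cross-links can hold the assemblies together while SDS extracts them. This applies to chloroplasts treated with about 1 mM DSBU. Other organelles may differ, hence the test.

1. Resuspend the quenched organelles at 5 to 10 mg protein per mL in 50 mM NaCl, 50 mM imidazole, 2 mM aminohexanoic acid and 1 mM EDTA, pH 7.0.
2. Try 1% SDS alongside 4, 6 and 8 g digitonin per g protein and DDM at 2 g per g, using 10 to 20 µg cross-linked protein each. Include an untreated control in SDS to check that large species depend on cross-linking.
3. Leave SDS samples at room temperature for 20 minutes, then spin at 20,000 g for 2 minutes. Leave the others on ice for 20 to 30 minutes, then spin for 20 minutes at 4 °C.
4. Compare equivalent portions of supernatant and pellet by SDS-PAGE with silver staining or a blot.
5. Add glycerol to 5% and run a large-pore gradient gel (3 to 12% suffices up to a few MDa). For SDS extracts, omit Coomassie and put 0.1% SDS in the cathode buffer. Run mild extracts separately, with Coomassie G-250 at about 1 g per 8 g detergent.
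6. Choose by high-mass recovery, ideally by MS since SDS lanes can stain faintly, then use 50 to 100 µg for the MS lane.

SDS strips off unlinked partners and can alter migration, so treat masses as apparent and check that known subunits migrate together. Digitonin is preferable if it extracts your assemblies well. Triton X-100 at 2 to 3 g per g is a cheap alternative, but it disrupts weak contacts and any carryover interferes with MS. GDN is worth testing if digitonin batch variation becomes a nuisance. If even SDS extracts poorly, reduce the cross-linker.

Use high-purity digitonin, make a fresh 5% stock by heating to 95 °C, and cool it before use. Keep the pellets until you have seen the results, since the largest assemblies are the easiest to lose there.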